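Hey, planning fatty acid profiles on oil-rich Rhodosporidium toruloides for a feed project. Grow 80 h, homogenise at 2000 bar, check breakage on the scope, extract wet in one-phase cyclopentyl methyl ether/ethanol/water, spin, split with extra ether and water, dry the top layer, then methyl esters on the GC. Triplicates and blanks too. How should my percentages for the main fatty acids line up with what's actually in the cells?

The step that catches my eye is the ether/ethanol/water extraction, since its proportions affect how well you recover polar lipids relative to triacylglycerols, and some phospholipid may stay behind at the split. To shift your main percentages, though, the missed lipid would have to be both a large share of the total and quite different in composition. In oil-rich R. toruloides, storage triacylglycerols hold roughly 80 to 90% of the fatty acids, and the solvent will hardly distinguish between their C16 and C18 chains.

As a rough example, suppose membranes hold 10% of the fatty acids and are 35% linoleate, against 10% linoleate in the oil. Losing half the membrane lipid would move overall linoleate from 12.5% to about 11.3%.

So your percentages should match the cells closely, within a point or two for the main fatty acids, even if total recovery is incomplete. Expect oleic acid to dominate, followed by palmitic, with smaller shares of stearic and linoleic. I'd run it as planned.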